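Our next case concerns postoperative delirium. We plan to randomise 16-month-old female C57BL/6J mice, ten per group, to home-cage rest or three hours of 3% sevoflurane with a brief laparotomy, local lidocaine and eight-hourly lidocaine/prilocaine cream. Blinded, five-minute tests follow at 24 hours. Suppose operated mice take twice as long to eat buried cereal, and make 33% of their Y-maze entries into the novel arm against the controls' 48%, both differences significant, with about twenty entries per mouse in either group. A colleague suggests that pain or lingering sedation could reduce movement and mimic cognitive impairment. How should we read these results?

Your colleague's concern applies differently to the two readouts. Time to eat buried cereal responds to movement, smell, appetite and willingness to dig, as well as attention. A sore or less hungry mouse could take twice as long with intact cognition, so that result is weak alone.

Novel-arm share reflects where a mouse goes when it moves. If memory were intact and the mice merely sluggish, we would expect fewer entries with the preference preserved. Instead, both groups make about twenty entries, and the operated mice fall to the one-in-three chance level. Reduced movement would have to be substantial to undermine that measure, and your counts show no such reduction. Sevoflurane also clears quickly, making appreciable sedation at 24 hours unlikely. Pain could still disturb attention or interest in novelty, but that would be a contributor to the behavioural change, not a movement artefact.

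I would read this as impaired spatial novelty recognition that reduced movement does not explain, with slower food finding as less specific support. It is consistent with a delirium-like state caused by the combined anaesthesia, surgery and aftercare, although one time point cannot show delirium's fluctuating course.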